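A bead that keeps pulling one way along a microtubule is easily taken to carry one kind of motor. It may well carry opposing kinds. Only a small patch touches the track, and restricted rotation probably keeps the same motors working. Let it tumble, and it may reverse.

Close agreement among vaccinated rabbits can mislead as well. Another cohort given the identical vaccine can produce antibodies of different potency, for reasons unknown. With beads and rabbits alike, consistency within one setup conceals how much changes between setups.

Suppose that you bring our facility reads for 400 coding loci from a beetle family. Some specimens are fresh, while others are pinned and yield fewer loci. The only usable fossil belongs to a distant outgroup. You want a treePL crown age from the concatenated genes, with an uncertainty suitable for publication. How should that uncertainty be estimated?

Several reasonable routes lead from these reads to a matrix, and replicates made after choosing one cannot reveal the others. One matrix is like one bead placement or one cohort, and its bootstraps are the successive pulls or the individual rabbits. Their interval would probably overstate your precision, especially if processing affects the outgroup or pinned specimens disproportionately.

In plants, alignment and filtering choices can outweigh bootstrap error even when reads, fossil and backbone are unchanged. To learn whether your beetles behave likewise, we recommend six matrices: nucleotide and codon-aware alignments, each at roughly 15%, 50% and 80% of loci per specimen. Retain the taxa defining the crown and calibrated nodes. Estimate branch lengths, cross-validate smoothing and date bootstraps separately for each, under one calibration. Where intervals fail to overlap, inspect the outgroup alignment and repeat on shared taxa. Publish every estimate, and label the overall spread a sensitivity range rather than a 95% interval.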